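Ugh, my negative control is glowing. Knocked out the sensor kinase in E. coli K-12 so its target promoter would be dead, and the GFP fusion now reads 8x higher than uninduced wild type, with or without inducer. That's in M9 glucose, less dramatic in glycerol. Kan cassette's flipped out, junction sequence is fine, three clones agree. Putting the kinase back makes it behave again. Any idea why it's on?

Most likely acetyl phosphate is phosphorylating the response regulator. Many sensor kinases are also phosphatases for their partners, so your deletion removed the off switch. Acetyl phosphate is usually higher on glucose than glycerol, which fits, and your complementation argues against a cloning artefact.

The runner-up is cross-talk from another kinase, which also shows up once the phosphatase is gone. Less likely, the regulator represses this promoter and you've relieved that repression.

For a quick hint, grow wild type and mutant in M9 glycerol with and without about 20 mM acetate at pH 7, and compare GFP per OD in mid-log. A rise specific to the mutant points to acetyl phosphate. The better test is deleting ackA and pta together in the kinase mutant, which should collapse the signal. Remove both, because losing ackA alone raises acetyl phosphate on glucose.

Delete the regulator in parallel. If that goes dark while the ackA-pta strain stays bright, suspect another kinase. If it stays bright too, look at repression.

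For your negative control, use the regulator deletion once you've confirmed it's dark, or change its phosphoaccepting aspartate to alanine. A reporter with the regulator's binding site mutated is a good fallback, and promoterless GFP will give you the floor in the meantime.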